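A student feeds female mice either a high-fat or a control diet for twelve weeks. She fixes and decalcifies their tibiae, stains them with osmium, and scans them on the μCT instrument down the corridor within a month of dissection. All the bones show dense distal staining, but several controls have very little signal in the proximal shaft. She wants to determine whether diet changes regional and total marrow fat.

**Question 1. When can low proximal signal be misleading, and does that apply here?**

It can mislead when the proximal cortex has ruptured and released marrow. That lowers proximal and total fat while leaving distal staining looking normal, and it calls for restricting those two results to intact bones. Such damage is associated with years of storage combined with air transport, although the evidence is slim and neither is an established cause.

Her bones were scanned within a month, in the same building. They have no such history, so the ordinary analysis is appropriate. She can confirm that the walls are continuous during her usual blinded look through the cross-sections before contouring, bearing in mind that narrow vascular canals are normal anatomy.

**Question 2. How should she obtain and compare the measurements?**

She notes the processing dates and batches, and keeps the scans coded. She outlines the marrow cavity, defining the proximal region from the growth plate to the tibia-fibula junction and the distal region below the junction. She then applies the same osmium threshold to every cavity.

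Fat volume equals the number of voxels above threshold multiplied by the volume of one voxel. Fat percentage equals 100 × fat volume / marrow volume. For the total percentage, she adds the regional fat volumes and the regional marrow volumes before dividing. Finally, she decodes the samples, compares diets for each outcome with the mouse as the experimental unit, and reports the differences, their uncertainty and the sample sizes.

**Question 3. Should she drop the controls with little proximal staining?**

No. Proximal fat can be naturally scarce in control mice even when the distal marrow is full of it. Sparse signal inside an unbroken wall is no evidence of leakage. Removing those animals would inflate the control mean and could shrink a true diet effect. She keeps all the bones and interprets the values as measured.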